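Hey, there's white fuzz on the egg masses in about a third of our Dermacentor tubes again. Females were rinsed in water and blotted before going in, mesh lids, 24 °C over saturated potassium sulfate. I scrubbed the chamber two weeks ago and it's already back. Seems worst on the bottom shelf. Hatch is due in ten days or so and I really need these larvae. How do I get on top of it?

Your chamber is probably too humid. Saturated potassium sulfate holds about 97% RH, so slight cooling causes condensation, and mold returns however well you scrub. I'd switch to saturated potassium chloride, which gives about 85% and suits Dermacentor eggs. Keep undissolved crystals in the tray and stay at 24 °C. If clean eggs start to dimple, potassium nitrate gives about 93%.

Today, move the clean tubes into a disinfected container over fresh solution, and put the moldy ones in a separate one. Remove any dead or spent females, since carcasses are the next likeliest source, and replace damp or soiled mesh. Handle the clean tubes first, and open the others away from the colony, ideally in a biosafety cabinet.

For the affected masses, lift the clean portions into dry, sterile tubes with a fine brush, leaving a generous margin around the fuzz. Split each between two or three tubes so one regrowth doesn't cost you the lot. Plump, glossy eggs are worth keeping, especially if they show the embryo's white spot, while dark or collapsed ones can go. Avoid bleach, alcohol and antifungals on this batch, because you could damage the wax that keeps the eggs from drying out.

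The bottom shelf is probably cooler or catching splashes. Leave a temperature and humidity logger there overnight and look for droplets in the morning. Wet tubes point to condensation, while fuzz spreading from the female points to her as the source. Before reusing the chamber, give it and the racks ten minutes in fresh 1:10 bleach, then rinse and dry fully.

Check daily, airing the containers as you do. The clean two thirds should hatch normally, but if mold appears in those too, ask another colony or supplier for backup larvae straight away. Next round, give the females a brief 70% ethanol dip before the water rinse, dry them thoroughly, and remove them as soon as laying ends.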